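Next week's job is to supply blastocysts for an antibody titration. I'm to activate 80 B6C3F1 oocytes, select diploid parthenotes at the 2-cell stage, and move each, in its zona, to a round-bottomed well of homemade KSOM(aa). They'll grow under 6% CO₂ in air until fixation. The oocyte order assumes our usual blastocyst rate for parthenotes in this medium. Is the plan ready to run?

I pause over any borrowed yield, because a rate established after one manipulation may not hold once another is added. This plan resembles a known example: mouse parthenotes separated into single blastomeres at the 2-cell stage can largely fail in KSOM(aa), for reasons unknown. That job calls for a commercial single-step human IVF medium and a pilot on the split parthenotes themselves.

But that failure takes both parthenogenesis and splitting. My embryos go into the wells in their zonae, with the two cells still together. They are intact parthenotes, for which KSOM(aa) is adequate, and our usual rate describes the very kind of embryo I'll be growing. I'll order for 80 oocytes, equilibrate the KSOM(aa) as always, and run the plan as written.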